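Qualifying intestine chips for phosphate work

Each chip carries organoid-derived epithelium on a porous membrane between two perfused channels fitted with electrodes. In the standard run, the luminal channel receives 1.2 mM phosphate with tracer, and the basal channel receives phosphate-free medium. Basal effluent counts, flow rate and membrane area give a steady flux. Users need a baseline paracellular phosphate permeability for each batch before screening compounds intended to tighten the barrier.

The standard run sends tracer only in the absorptive direction, where carrier transport and diffusion add together. At 1.2 mM, a high-affinity carrier is saturated, yet it may still supply most of the signal even when weakly expressed. Steady effluent counts do not exclude this.

1. Feed matched chips 1.2 mM phosphate and tracer basally, with phosphate-free luminal medium. Equalize pressures and hold the voltage at zero, so that passive movement should be symmetric. Never omit this run.

2. Compare the standard flux, Jab, with this reverse flux, Jba. Record any excess, Jab − Jba, as active flux, and use P ≈ Jba/C for donor concentration C. Using Jab inflates the baseline by Jab/Jba and lets a carrier inhibitor pass as a barrier tightener. Label unpaired results as apparent total permeability.

3. Try 0.1 mM for carrier assays and 70 mM for passive assays, because only diffusion keeps growing with concentration. Use pH 6 Ringer, if tolerated, to limit calcium phosphate deposits.

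4. Adjust these levels using Jab = Vmax·C/(Km + C) + P·C, with the excess from step 2 approximating Vmax. The routes balance near Vmax/P, and ninefold more leaves about 10% active. Require a tight confidence interval around one for Jab/Jba there, because the starting levels have only slender support from mouse jejunum.

5. Perfuse low-NaCl and then high-phosphate solution through each channel separately, with the clamp off. Correct the potentials for liquid junctions, calculate Goldman–Hodgkin–Katz permeability ratios, and convert them using resistance. This checks P without tracer.

6. Verify that the buffers and tracer support active transport using mounted mouse tissue. Ileal flux should exceed jejunal flux at 0.1 mM.

7. Note the limits on the batch sheet to prevent overinterpretation. Gaps along channel walls and cellular secretion both raise Jba. Asymmetry implicates NaPi-IIb only with inhibition or knockout. Results at 70 mM do not give the physiological passive share, since that level exceeds luminal values and can impose osmotic and electrical gradients.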